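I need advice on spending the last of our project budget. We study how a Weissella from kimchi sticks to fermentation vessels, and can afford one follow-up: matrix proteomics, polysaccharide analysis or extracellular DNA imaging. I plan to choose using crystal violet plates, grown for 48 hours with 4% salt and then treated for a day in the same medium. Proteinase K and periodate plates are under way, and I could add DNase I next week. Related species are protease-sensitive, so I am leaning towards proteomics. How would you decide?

The colour in a well depends on both how much biofilm survives washing and how much dye that material takes up. Your protease and periodate wells could come out darker than their controls, possibly because the cells loosen but remain attached. Sensitivity in related species won't tell you the direction.

Above all, run the DNase plates before spending anything. DNA may be the scaffold at 48 hours, and DNase can reduce staining despite salty spent medium. There is little evidence on how widespread this pattern is, so test your strain as follows.

1. Use cation exchange resin to extract matrix from biofilm and planktonic cells at equal density. Read protein-like fluorescence at about 280 nm excitation and 370 nm emission. Similar signals suggest ordinary surface protein and weaken the case for proteomics.

2. Follow accumulation over time, including wells stained at 48 hours. If the film is still building, your treatment also affects its development.

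3. Include cell-free blanks, and reproduce every buffer ingredient in the controls. Any SDS matters especially, because it can bind the dye.

4. Take pictures before eluting the stain, and look for spreading.

5. Compute R as the treated absorbance minus its blank, divided by the buffer control absorbance minus its blank. Use two-sided tests.

6. Wherever R exceeds one, count attached cells in parallel wells. Darker staining without more cells suggests changed dye binding. More cells suggest growth or better retention through the washes.

Fund the follow-up whose reagent brings R convincingly below one. If only DNase does, choose DNA imaging, without claiming that protein or sugar is absent. If protease does, as it does for many biofilms, proteomics is reasonable. If several do, let attached cell counts guide the choice. Before dropping an option because R is near one, confirm that its reagent is active in your spent medium.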